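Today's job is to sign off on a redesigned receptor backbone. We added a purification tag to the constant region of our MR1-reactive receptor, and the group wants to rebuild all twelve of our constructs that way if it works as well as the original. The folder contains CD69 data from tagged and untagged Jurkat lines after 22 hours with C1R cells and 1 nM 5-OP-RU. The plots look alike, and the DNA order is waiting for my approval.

The order depends on the tag leaving sensitivity intact, and these plots only tell me that both receptors respond. After 22 hours, CD69 may have topped out in both lines. The tag could cost something like tenfold in early sensitivity and I might see this same picture. I need a 4-hour measurement before I approve anything.

Once I have checked that CD3 and ligand binding per CD3 are comparable, I'll set up triplicates with 100,000 Jurkat and 50,000 C1R cells, covering 0.0001–1 nM 5-OP-RU. Vehicle, receptor-negative and plate-bound anti-CD3 controls will all get the same 4 hours. I'll take CD69 intensity and percentage positive from live CD20-negative cells, then divide the tagged line's dose by the original's at equal response.

If that ratio is well above one and anti-CD3 responses agree, I'll hold the order. If it is near one, I should remember that 4 hours is not a proven optimum. I'll check a 2-hour sample or CD3ζ phosphorylation, and approve the redesign if the lines match there too.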